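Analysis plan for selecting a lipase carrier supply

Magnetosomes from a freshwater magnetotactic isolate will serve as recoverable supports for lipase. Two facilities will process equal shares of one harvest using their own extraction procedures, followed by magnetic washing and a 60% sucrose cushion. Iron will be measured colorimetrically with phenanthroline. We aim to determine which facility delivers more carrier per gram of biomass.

Both facilities will count cells before and after disruption, using a permeant DNA stain, to obtain the unlysed fraction u. Intact cells can pass both cleanup stages, and magnetite may constitute just 25–45% of their iron, so inferior lysis can appear more productive.

We will estimate proportional bias as ku/[f(1 − u)], varying magnetite share f over 0.25–0.45 and relative cell recovery k over 0–1. Equal recovery at 90% lysis implies roughly 25–45% overstatement. Differences within the calculated range will not determine selection. Because these bounds are unvalidated, we will also screen products for cells by electron microscopy.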